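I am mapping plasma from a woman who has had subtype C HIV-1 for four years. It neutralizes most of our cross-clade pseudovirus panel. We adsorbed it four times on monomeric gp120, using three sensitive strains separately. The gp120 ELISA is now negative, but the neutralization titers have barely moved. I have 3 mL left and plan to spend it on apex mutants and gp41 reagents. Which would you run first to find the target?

Reserve plasma for N332-supersite knockouts first. Your ELISA shows only that antibodies binding those gp120 preparations are gone. N332 antibodies may remain, perhaps because they prefer trimers or different glycans. Up to roughly half of N332-dependent broad plasmas may resist depletion, although laboratories disagree, so compare both assays in your own samples.

1. Test single knockouts and doubles that also remove a neighboring glycan, since these antibodies can switch to a neighbor. Use sensitive pseudoviruses from several subtypes.

2. Divide each parent's ID50 by its mutant's ID50. Look for ratios above two in at least four backgrounds.

3. Alongside these, test apex positions 160, 166, 169 and 171. Add interface mutants if activity remains unexplained.

4. Accept a membrane-proximal gp41 assignment only if peptide competes neutralization of HIV-1 strains.

5. Judge dominance by median loss and the fraction of viruses affected, allowing a mixed or undefined answer.

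Consistent knockout losses outweigh your bead result. Mutations can also change Env shape, so final proof requires isolated antibodies.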